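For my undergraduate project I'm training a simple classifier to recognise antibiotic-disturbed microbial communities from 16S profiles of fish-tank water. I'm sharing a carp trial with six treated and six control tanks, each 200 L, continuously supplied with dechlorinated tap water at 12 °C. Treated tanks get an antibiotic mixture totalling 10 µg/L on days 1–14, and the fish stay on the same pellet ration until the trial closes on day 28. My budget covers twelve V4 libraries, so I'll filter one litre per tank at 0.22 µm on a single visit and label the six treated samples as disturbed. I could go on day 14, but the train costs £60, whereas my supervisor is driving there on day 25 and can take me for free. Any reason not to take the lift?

Day 25 is still within the trial, but it is eleven days after dosing stops, so I need to know whether the water would still deserve the label "disturbed". Antibiotic effects can last for weeks in a gut or sediment, where the community stays in place. Here I'd be sampling water that is continuously replaced. I don't have the flow rate, but assuming one tank volume per day and good mixing, far less than 0.1% of the day 14 water would remain. Both the drug and the suspended bacteria wash out, while all twelve tanks receive the same water and feed.

Could the signal persist anyway? Cold water may slow recovery, but it doesn't slow dilution. Carp guts and wall biofilms could stay altered and keep shedding cells, so a difference on day 25 is possible. However, I'd be relying on that legacy after a total dose of only 10 µg/L, which may have a modest effect even during exposure. DNA from dead cells won't rescue me, because that washes out too.

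The rest of the design doesn't favour either date. One litre on a 0.22 µm filter is usually adequate for fish-tank water, and separate tanks are proper replicates. Twelve samples make the classifier exploratory whenever I go, though they also leave little room for wrong labels. If the treated tanks had recovered, I could be training on chance tank differences, and poor performance wouldn't tell me whether the method had failed or there was nothing left to detect. I'd have no libraries left to find out.

Saving £60 isn't worth that risk to the whole sequencing budget. I can't promise a detectable effect on either date, but I'm confident about which is the better bet. I'd take the train on day 14 and filter before dosing stops.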